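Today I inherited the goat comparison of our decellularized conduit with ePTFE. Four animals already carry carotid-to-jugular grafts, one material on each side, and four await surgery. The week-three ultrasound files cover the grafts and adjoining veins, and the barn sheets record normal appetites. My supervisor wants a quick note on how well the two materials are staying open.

A quick "patent and doing well" could miss a threat to the brain. Either material can narrow its jugular within about a month, and these goats have no spare, so cerebral edema could cost us animals with open grafts. I'll measure both outflows today and weekly. If both are narrowed, I'll get the vet promptly and increase checks, regardless of appetite. For the remaining goats, I'll propose one graft each, sparing the opposite vein. Reports are few and conflicting, so I'll follow our veins past week four to see whether this applies here.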